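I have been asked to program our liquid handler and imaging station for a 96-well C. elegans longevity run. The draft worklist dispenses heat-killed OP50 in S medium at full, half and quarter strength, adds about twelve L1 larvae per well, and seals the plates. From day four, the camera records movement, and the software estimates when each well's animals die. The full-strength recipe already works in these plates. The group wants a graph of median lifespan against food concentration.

I need to move the dilution step to adulthood. I will rear every animal at full strength and our established density, confirm young adults, then pool, wash and dispense them into the three concentrations.

The draft assumes that thinner food merely slows larvae. Heated bacteria can be so marginal that half strength produces dauers, although live food would allow a far deeper cut. Dauers survive a long time and often lie still, so my software could report either impressive longevity or early death in wells that never held an adult.

If the group insists on exposure from L1, I will first run a plate at 200, 100, 75, 50 and 25 percent, duplicated with live bacteria. The twofold limit has little evidence behind it, and our wells may differ. I will stage the animals daily for a week and check thin, dark, non-pumping ones for survival in 1 percent SDS. Only concentrations giving nearly all adults will enter the worklist. I will also lock the heating and storage settings and requalify every food lot.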